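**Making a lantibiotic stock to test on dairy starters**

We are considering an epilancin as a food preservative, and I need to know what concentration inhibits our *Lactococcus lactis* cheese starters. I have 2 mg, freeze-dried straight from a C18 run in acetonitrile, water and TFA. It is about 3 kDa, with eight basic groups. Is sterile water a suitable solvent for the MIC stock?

**Best answer:** Yes, but convert the peptide to its chloride salt first. Your powder still holds trifluoroacetate, which can make epilancins appear much weaker at levels that would not themselves trouble the cells. You could end up overestimating what your starters tolerate.

Take up the powder in 6 mL of 2 mM HCl, roughly two equivalents per basic group. Snap-freeze it in liquid nitrogen and freeze-dry overnight. **Do this at least three times, with fresh acid each time.** The acid turns trifluoroacetate into TFA, which leaves under vacuum. Plain water will not do that, and much stronger acid puts the dehydro residues at risk.

After the last round, make your stock in sterile water and quantify it, since you will have lost some material and changed the salt mass. Budget four to five days.

The evidence concerns epilancin 15X and gives no firm fold change. To see what happens with your starters, hold back a little original powder and run replicate MICs on both salts at matching molarities. A lone twofold difference is ordinary scatter.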